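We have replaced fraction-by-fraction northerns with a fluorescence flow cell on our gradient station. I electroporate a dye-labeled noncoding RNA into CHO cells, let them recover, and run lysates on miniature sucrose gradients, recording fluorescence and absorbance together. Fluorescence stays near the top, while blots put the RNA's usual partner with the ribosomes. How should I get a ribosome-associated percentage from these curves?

Fluorescence appears wherever the RNA ends up after lysis and spinning, so molecules shed from ribosomes register as free. Retaining them can require about 2% formaldehyde, far above customary doses. Expose cells to 0, 0.5, 1, 2 and 3% for 10 minutes at room temperature, quench, and lyse with sonication, which leaves fixed polysomes detectable. Subtract matched unlabeled blanks, then divide fluorescence area at 40S and heavier by total area. Use the dose where this ratio saturates, or the highest that lyses efficiently, despite broader peaks. Label the percentage as comigration.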